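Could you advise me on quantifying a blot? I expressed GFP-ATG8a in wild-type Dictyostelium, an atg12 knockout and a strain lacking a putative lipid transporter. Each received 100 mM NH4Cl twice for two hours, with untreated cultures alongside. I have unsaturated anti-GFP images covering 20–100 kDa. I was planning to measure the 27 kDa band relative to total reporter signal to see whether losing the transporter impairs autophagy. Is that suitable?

Yes, go ahead with free GFP. The choice of band needs rethinking with tandem RFP-GFP-ATG8a, whose fluorophores can remain joined as a product of about 54 kDa, leaving nothing detectable at 27 kDa. Your reporter carries GFP alone, so that joined product cannot form and the usual readout applies.

1. Locate intact GFP-ATG8a at a little over 40 kDa, checking the size against your construct, and free GFP near 27 kDa.
2. Measure both bands and subtract the local background from each.
3. Calculate free GFP / (free GFP + intact GFP-ATG8a) for every lane.
4. Verify that the treated atg12 knockout scores below treated wild type. This shows that the fragment depends on autophagy, even if a faint band persists.
5. Compare the transporter mutant with those controls under the same treatment, using independent cultures as replicates. The untreated lanes show how much NH4Cl changes product accumulation.

A consistently lower fraction than in wild type would support impaired autophagic degradation. Report it as relative cleavage, since the blot does not measure an absolute rate.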